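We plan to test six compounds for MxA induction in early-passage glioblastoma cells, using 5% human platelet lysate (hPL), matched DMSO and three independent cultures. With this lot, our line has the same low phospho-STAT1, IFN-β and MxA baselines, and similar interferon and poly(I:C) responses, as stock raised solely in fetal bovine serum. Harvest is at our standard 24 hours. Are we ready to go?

Best answer: A blood-derived supplement in the control wells gives me pause, because a medium that delivers the stimulus itself can hide what a treatment adds. hPL can do this to glioblastoma cells, activating interferon signalling even at 2.5%, which is the usual reason for moving them to serum.

To distort your comparison, though, it would have to lift the baseline or alter responsiveness. You describe neither, and your reference cells have never met hPL. Keeping your medium is therefore reasonable. Run the six compounds as planned, harvest at 24 hours, and calculate induction against each culture's matched DMSO wells.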